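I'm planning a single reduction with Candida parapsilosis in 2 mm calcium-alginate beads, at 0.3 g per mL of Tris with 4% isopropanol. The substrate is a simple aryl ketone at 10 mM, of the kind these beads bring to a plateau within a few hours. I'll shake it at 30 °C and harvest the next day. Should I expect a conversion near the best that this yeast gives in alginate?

Asking for the best makes me look at how the gel is set, since a bead's building materials can help or hinder the catalyst they enclose. For sluggish ketones, this yeast can get considerably further in fresh zinc alginate than in calcium, and for a single run on one of those I would start with zinc.

A large gap at harvest, however, requires a reaction slow enough that the weaker beads never catch up. Yours levels off with most of the incubation still to go. On such easy ketones, the two kinds of bead finish within a few percentage points of each other.

So yes, expect a final conversion close to the best available under those conditions. Cure your beads for 12 hours in 2% calcium chloride, wash them three times in Tris, and run the reaction as written.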